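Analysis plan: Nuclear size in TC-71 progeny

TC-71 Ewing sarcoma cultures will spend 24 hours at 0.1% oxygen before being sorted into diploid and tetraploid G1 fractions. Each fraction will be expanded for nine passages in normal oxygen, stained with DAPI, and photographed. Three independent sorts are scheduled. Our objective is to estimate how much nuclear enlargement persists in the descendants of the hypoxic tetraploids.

The reference will be never-hypoxic diploids, sorted and passaged in parallel. Exposed diploids can start with normal nuclei and later enlarge toward their tetraploid siblings, so normalizing to them could conceal most of the effect.

We will measure both fractions from exposed and unexposed cultures after sorting and at passages three, six, and nine, confirming final ploidy by DNA cytometry. Each nucleus will be scored as log2(area / passage-matched reference median). Because evidence for this drift comes from one cell line, the time course will test whether it occurs here and whether our reference stays stable.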